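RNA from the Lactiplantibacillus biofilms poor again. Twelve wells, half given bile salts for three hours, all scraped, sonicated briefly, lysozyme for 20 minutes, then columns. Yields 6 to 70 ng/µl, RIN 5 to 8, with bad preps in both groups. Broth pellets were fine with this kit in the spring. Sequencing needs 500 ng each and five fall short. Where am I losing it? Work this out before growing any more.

My best bet is that I'm losing it before the columns, through degradation while live cells are scraped, sonicated and digested, plus uneven lysis. Bad preps in both groups argue against bile salts, and the spring pellets suggest the kit suits this organism, provided it hasn't deteriorated.

- Slow, unprotected handling best explains the RINs. I'll drain each well and scrape straight into RNAprotect Bacteria, leave it five minutes, pellet and freeze. That also limits expression changes during harvest.
- Incomplete lysis best explains the yields, since these cells resist lysozyme. I'll bead beat with 0.1 mm beads in lysis buffer containing 1% mercaptoethanol, for three 40 second rounds with ice between. Without a beater, I'd use 15 mg/ml lysozyme plus mutanolysin and then proteinase K on stabilised cells.
- Input may be low or variable. Crystal violet on the scraped wells will show what I left behind. Pooling two or three wells per replicate would add margin.

Before growing anything, I'll plot yield and RIN against processing order and plate position. Worse RINs in later tubes would implicate waiting, while low yields with good RINs suggest lysis or biomass. I'll also inspect the traces, since RIN is unreliable in dilute samples. Running a good spare RNA through a column will test the kit, and any frozen pellet can be split to compare lysozyme with beads.

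The five short preps may still be usable. Assuming 30 µl eluates, 500 ng needs about 17 ng/µl, and even my weakest holds 180 ng. I'll requantify by Qubit and ask the facility about a lower-input, rRNA-depleted library for all twelve, since 100 ng is often enough. They'll need to see the RIN 5 traces too.

If that fails, I'll pilot the new method on four wells, aiming for 1 µg and RIN above 7 after DNase, with bead beating in TRIzol as the fallback. Then I'll redo all twelve together, so extraction method can't confound the comparison.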